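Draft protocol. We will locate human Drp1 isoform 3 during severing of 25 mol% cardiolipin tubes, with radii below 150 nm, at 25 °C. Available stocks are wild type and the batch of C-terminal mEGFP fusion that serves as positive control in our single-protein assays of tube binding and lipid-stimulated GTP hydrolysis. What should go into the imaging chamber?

Comments. The customary choice is a blend of tagged and plain protein, which can mislead when the plain portion does the work for an inactive probe. GFP can impair Drp1, with results differing among labs, so a probe needs checking alone for binding and stimulation. This batch's job as a positive control already establishes both, and your conditions are ones in which the blend works. Use it in the ordinary way.

1. Prepare 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂.
2. Combine 0.5 µM fusion with 0.5 µM wild type.
3. Add to the tubes with 1 mM GTP, and record protein and lipid channels.
4. As usual, check the fraction cut against wild type at matched radii.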